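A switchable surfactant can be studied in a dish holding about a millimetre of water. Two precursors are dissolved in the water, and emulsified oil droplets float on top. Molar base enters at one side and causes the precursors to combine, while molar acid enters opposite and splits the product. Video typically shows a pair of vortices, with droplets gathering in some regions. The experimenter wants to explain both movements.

Repeat the experiment with each precursor left out in turn, keeping both feeds, the depth and the feed rate unchanged. In every run, score circulation and clustering separately. Map the first by particle image velocimetry averaged over about two minutes, and record the second as the places where droplets gather and disperse.

Flow away from the base looks like Marangoni flow, but molar feeds can produce paired vortices without making any surfactant. They are several percent denser than water, and a density difference Δρ drives a speed of about Δρgh³/(48μL), where g is gravitational acceleration, h depth, μ viscosity and L width. In a layer a millimetre deep and a centimetre wide, this can approach 1 mm/s before dilution.

Whatever survives both omissions does not require the product. If vortices persist while clusters vanish, credit the surfactant with clustering, and compare speeds to see whether it also adds to the circulation. Buoyancy remains unproven, since heat, salt gradients and emulsifier are still present. Test it by matching feed and bath densities with an additive of little surface activity, which should weaken buoyant flow.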